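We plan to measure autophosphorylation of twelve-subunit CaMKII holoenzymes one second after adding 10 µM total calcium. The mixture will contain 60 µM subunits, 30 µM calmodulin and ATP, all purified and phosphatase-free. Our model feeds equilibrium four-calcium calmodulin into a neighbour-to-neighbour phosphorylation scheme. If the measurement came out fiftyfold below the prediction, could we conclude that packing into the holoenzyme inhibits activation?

Loss of phosphate would be most people's first suspect, but you have no phosphatase to remove it.

Look instead at the baseline, which treats a brief, undersupplied binding process as having reached equilibrium. A receptor with several sites may spend such an episode almost entirely in intermediate states. A calculation that skips the filling process then overshoots, and the shortfall gets mistaken for inhibition.

For monomeric CaMKII at concentrations like yours, equilibrium loading predicts around 100 times more autophosphorylation than lobe-resolved kinetics, despite a severalfold loss from admitting only full calmodulin. The likely explanation is that calcium is thinly shared and the fast and slow lobes rarely hold it simultaneously. The factor comes from simulations and may differ in holoenzymes, but it could cover your whole discrepancy without any effect of packing.

So you couldn't conclude that yet. Keep your neighbour scheme, and drive it with rate equations for zero, one or two ions per lobe, allowing all nine states to bind subunits. Conserve calcium, which caps full calmodulin at 2.5 µM, and sample the uncertain parameters, particularly kinase affinity for calcium-free calmodulin. If the shortcut is responsible, the prediction should fall toward the measurement. Pursue packing only if a gap survives across plausible values.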